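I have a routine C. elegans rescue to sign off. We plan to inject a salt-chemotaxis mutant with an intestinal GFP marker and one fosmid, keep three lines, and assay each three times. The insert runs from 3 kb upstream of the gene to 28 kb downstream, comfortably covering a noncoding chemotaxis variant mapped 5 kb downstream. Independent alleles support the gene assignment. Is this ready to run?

What makes me call that coverage comfortable? Only the position of a difference between strains. Anything both strains need and both possess would never appear on that map. Here the variant points to control from outside the gene, yet I am allowing just 3 kb on the other side. If chemotaxis stays poor, I could blame the gene for an incomplete transgene.

So I want a change first. The mapped interval cannot set the limits of a rescue construct. Long flanks can be decisive, probably through distant enhancers or reduced silencing, though the evidence on distance is thin.

I will add overlapping fosmids to reach 25–40 kb in both directions, at about 10 ng/µL each. Each single clone, a compact construct and the marker alone become controls, with the same replication. If only the combined clones restore chemotaxis, I will cut back each end to find what matters.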